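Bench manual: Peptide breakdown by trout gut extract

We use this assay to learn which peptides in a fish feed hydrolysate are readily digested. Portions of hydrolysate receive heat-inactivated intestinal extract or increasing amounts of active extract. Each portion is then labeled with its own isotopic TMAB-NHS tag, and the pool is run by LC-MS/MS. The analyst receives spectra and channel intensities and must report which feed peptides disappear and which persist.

1. Remove all peptides containing Cys, Tyr or His from quantification, even those seen only in unmodified form. Tag impurities can cyanylate Cys and iodinate Tyr and His, draining the normal peak unequally across channels. Taken at face value, this imitates digestion in an active sample or conceals it when the control is affected.

2. Look for the side products by allowing +24.995 Da on Cys and +125.897 or +251.793 Da on Tyr and His. They reveal a reagent problem, although failing to detect one does not clear a peptide.

3. Score confidently identified, retained peptides as 1 − active intensity / control intensity. Require greater loss with more extract, and treat rising peaks separately as possible products.

4. Rotate tags in the next replicate, because chemical losses travel with the reagent.

5. Test your reagents on identical untreated portions, since some batches may be unaffected. Only matching channels with negligible side products justify lifting the exclusion.

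6. Mark the excluded peptides as untested, so that nobody mistakes them for indigestible ones.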